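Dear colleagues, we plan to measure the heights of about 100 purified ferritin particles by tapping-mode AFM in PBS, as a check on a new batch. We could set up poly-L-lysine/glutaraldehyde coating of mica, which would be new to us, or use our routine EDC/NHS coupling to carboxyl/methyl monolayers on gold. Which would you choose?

Measuring height on an adhesive support raises the question of whether adhesion changes it. For that to matter much, the particle must give way. Exosomes do, probably under hydrophobic contact and direct anchoring. On your monolayer they are sparser and flatter than on the coated mica, with roughly half the volume-equivalent diameter, a loss that calculation cannot repair.

Ferritin, however, is a rigid protein cage with no membrane to spread, and rigid protein particles give similar heights on both surfaces. You would gain little from a new preparation. Use your routine gold chips, couple in amine-free buffer, rinse with PBS, and measure heights against the surrounding monolayer as usual.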